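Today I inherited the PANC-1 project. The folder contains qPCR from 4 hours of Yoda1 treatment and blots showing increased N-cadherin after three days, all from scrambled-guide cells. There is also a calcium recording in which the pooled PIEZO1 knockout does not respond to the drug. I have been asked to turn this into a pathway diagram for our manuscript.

Which arrows can I justify? So far, I have only PIEZO1 to calcium. Over three days, Yoda1 might reach N-cadherin another way, even if calcium also regulates it. Slow effects frequently disappear with the channel, including at four days, but some persist. The literature is split, so I have to look.

I'll dose both lines together across a concentration range, with vehicles at each harvest, in three independent runs. I'll use genotyped, low-passage cells, compare baselines, retest calcium through the top dose each passage, and include ATP and EGF controls.

Every arrow then gets its own number: R = log(treated/vehicle in knockout) / log(treated/vehicle in control). Zero means entirely dependent, and one means independent. I'll need intervals and an experiment-matched genotype-by-treatment test. A low transcript R won't vouch for the protein.

I'll draw arrows where control responses are strong and R is low, then check them with siRNA and, for early RNA, calcium chelation. Any leftover response gets a question mark until validated null clones distinguish functional survivors from off-target action.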